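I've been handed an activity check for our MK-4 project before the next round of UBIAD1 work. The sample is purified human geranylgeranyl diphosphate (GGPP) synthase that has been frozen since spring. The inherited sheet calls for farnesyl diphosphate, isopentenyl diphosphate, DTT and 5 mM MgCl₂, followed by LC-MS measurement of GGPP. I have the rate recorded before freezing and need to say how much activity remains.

Ordinarily I'd include magnesium without thinking, a habit that can backfire with human UBIAD1 microsomes. There it lowers MK-4 formation from GGPP while boosting the shorter donors. That pattern isn't consistent between labs, so I'd check it by titration in any UBIAD1 preparation.

Today's tube, though, contains only the synthase. GGPP is its product, and this enzyme needs magnesium for catalysis. I'll keep the 5 mM, run a no-enzyme blank and measure the initial rate under the original conditions. Dividing by the spring rate gives me the fraction remaining.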